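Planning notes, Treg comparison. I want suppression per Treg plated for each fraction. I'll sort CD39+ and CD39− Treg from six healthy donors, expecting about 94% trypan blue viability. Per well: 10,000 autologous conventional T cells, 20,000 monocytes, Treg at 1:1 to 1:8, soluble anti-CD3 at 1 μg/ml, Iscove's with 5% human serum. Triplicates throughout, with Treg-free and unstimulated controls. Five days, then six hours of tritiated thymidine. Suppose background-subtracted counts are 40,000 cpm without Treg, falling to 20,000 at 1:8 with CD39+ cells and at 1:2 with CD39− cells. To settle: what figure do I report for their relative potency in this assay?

Report CD39+ Treg as about fourfold more potent per cell plated. Half-maximal proliferation (20,000 of 40,000 cpm) takes 1,250 CD39+ cells at 1:8, versus 5,000 CD39− cells at 1:2, and 5,000/1,250 = 4.

Could poorer survival of one fraction over five days contribute? It could, but the denominator is cells plated, so staying alive is part of the potency being measured. Survival would only matter to a claim about suppression per surviving cell, and needs no correction here.

Calculate the ratio within each donor, then give the geometric mean and confidence interval across the six. Twofold dilution steps make the figure approximate.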